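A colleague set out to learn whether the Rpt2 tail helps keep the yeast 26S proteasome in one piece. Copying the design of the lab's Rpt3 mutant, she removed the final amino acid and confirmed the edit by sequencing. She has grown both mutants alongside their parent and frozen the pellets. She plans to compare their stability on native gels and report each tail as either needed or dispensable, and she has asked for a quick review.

The Rpt2 strain should be rebuilt before she goes further, because it cannot support a verdict of "dispensable". A loose interface is revealed by adding Nas6, which dissociates weakened proteasomes and spares normal ones. Losing one residue makes Rpt3 or Rpt5 mutants sensitive, but leaves an Rpt2 mutant looking normal. Its more modest contribution appears once the whole three-residue HbYX motif is removed. She need not worry about yield, since that strain is viable and retains sufficient 26S.

She should then lyse the cells with 1 mM ATP and 5 mM magnesium chloride and treat portions with 0, 0.1 and 1 µM Nas6, going up to 10 µM if necessary. Native gels should be blotted for regulatory and core particles. A sensitive strain loses doubly capped proteasomes and gains free regulatory particle compared with its untreated portion. Her Rpt3 mutant supplies the positive control, and ATPγS pretreatment should block the change.

The evidence on Rpt2 is qualitative, so she should also check growth at high temperature with Nas6 overexpressed.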